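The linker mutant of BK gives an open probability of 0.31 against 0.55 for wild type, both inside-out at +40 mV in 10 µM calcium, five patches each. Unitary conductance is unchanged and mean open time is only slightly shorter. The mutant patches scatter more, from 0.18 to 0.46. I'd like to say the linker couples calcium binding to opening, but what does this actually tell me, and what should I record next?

Your data suggest that the mutant opens less readily, but they don't yet show altered coupling. With conductance unchanged and open time only slightly shorter, the main effect is probably longer closures. Weaker coupling, lower calcium affinity, a more stable closed gate or shifted voltage sensor activation could all do that. The difference is about 1 kT, equivalent to a shift of roughly 15 to 25 mV.

The scatter is unsurprising, since you are on the steep part of the activation curve and BK midpoints often vary by 10 mV or more between patches. That also makes five patches thin evidence.

I would next record macroscopic conductance-voltage curves from tail currents in zero calcium (5 mM EGTA) and about 1, 10 and 100 µM, aiming for eight to ten patches per construct. Use 20 mV steps, reaching +250 mV or so without calcium, and tails at −80 mV. Get all concentrations from each patch, alternate constructs using the same solutions, and repeat the first condition at the end to catch drift.

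Compare the midpoint shift from zero to saturating calcium, checking saturation at 300 µM and converting to energy if the slopes differ. An equal displacement at every concentration points to the gate or voltage sensor. The same total shift requiring more calcium suggests lower affinity. A smaller total shift supports weaker coupling. Changing linker length also affects gating without calcium, so you may see a mixture.

The strongest follow-up is to measure NPo at around −120 mV in patches with many channels, with and without saturating calcium. The voltage sensors are at rest and channel number cancels, so a smaller fold increase in the mutant is good evidence of weaker coupling. If expression is too low for this, build single-channel Po-voltage curves instead.

For now, you can write that the mutation lowers open probability at +40 mV in 10 µM calcium without changing conductance.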